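Whenever several sources feed one readout, reporting it under a single name makes that source look larger than it is.

In mouse thymus, ordinary qPCR can find a supposedly restricted transgene in unexpectedly many cell types. One possible reason is that it counts noncoding RNA from the opposite strand along with the real message. A strand-specific assay should tell them apart.

In metabolic assays, acidification of the medium is converted into a maximum rate of sugar breakdown. Even sugar-free cells give a reading, probably from overestimated acidification or some other acid source. In neither assay would a simple empty blank reveal the extra contribution.

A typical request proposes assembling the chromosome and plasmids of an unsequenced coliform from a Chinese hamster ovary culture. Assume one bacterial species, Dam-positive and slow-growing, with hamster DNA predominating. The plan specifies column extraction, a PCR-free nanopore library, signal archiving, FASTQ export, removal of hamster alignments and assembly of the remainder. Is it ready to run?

The remainder is the shared readout here. Bacterial reads feed it, but hamster repeats and poor reads probably do too, as stray RNA or unexplained acid may feed those assays. Suspect overstated depth, tangled contigs and spurious plasmids, as occur with human cells. Deducting a background figure would not help, because the assembler would still receive the wrong reads.

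Amend the plan so that unaligned reads must also show Dam 6-methyladenine, which can be called without a bacterial reference.

1. Basecall with a 6-methyladenine model, and keep the MM and ML tags through export.
2. Call Dam sites methylated above 0.8 probability and unmethylated below 0.2.
3. Initially require three called sites, at least half methylated. Adjust until almost no hamster reads pass.
4. Estimate depth from the selected reads and assemble them.
5. Compare with the unfiltered assembly, checking each plasmid for methylation and hamster repeats.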